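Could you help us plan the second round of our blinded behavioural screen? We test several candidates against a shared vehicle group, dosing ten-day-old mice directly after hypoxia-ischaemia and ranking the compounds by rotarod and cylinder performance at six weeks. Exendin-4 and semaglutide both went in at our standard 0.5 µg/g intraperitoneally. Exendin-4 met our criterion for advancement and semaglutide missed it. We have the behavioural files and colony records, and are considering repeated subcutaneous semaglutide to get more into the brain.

I would try less semaglutide, with glucose support. A fixed-dose screen ranks benefit and toxicity together. Your standard dose can produce early hypoglycaemia that persists for at least a day in injured pups and costs lives, a problem exendin-4 does not share at that dose. The added brain damage could erase a benefit weeks before anyone tests behaviour. Repeated dosing risks making this worse, and the subcutaneous route slows the drug's action without preventing hypoglycaemia.

Begin with the colony records and count losses in each arm. If animals that died were ranked last, prepare a survivors-only ranking beside the full one.

Your most important new experiment is a glucose time course in pups that have had the injury. Cover both agonists and vehicle, with a pre-dose sample and others at half an hour, two hours and one day. When values fall, give glucose by mouth, initially 2 mg/g, and let follow-up readings tell you whether that was enough.

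Then give each agonist its own dose search. For long-acting semaglutide, try single injections of 0.1, 0.25 and 0.5 µg/g. Carry forward a dose that protects while keeping glucose normal and deaths no higher than in controls.

Build round two around vehicle, the screening dose and that reduced dose, dividing each between glucose and no glucose. If the screening dose now improves outcomes with glucose, compared with controls also given glucose, hypoglycaemia probably concealed its effect. Measure temperatures after return to the nest, so that you do not credit the drug directly for protection due to cooling.

To address brain access, compare brain cAMP with vehicle in a few uninjured pups 30 minutes after intraperitoneal dosing. Expect both agonists to raise it, although this shows engagement only indirectly.

Please treat the amounts as starting points. Support for them is limited to one strain dosed straight after injury, and masking has not been proved. If your pups maintain their glucose, look next at exposure, the treatment window and the screen's power.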